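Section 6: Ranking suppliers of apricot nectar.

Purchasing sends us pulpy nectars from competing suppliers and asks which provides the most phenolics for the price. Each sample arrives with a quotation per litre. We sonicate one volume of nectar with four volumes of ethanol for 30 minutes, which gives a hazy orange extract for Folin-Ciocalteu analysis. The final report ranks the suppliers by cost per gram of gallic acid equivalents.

Most analysts would begin by spinning out the haze. That can discard a fifth to a third of the response, even after sonication, and unequal losses could reorder the suppliers.

1. Resuspend each extract before diluting or pipetting, because settled particles may carry reactive compounds.
2. Complete the colour reaction with the solids present, so that those compounds can contribute. This step matters most.
3. Pass the mixture through 0.22 μm Nylon 66 to remove scattering particles, and read promptly at 760 nm. Stagger tubes, since slow filtration otherwise makes reaction times unequal.
4. Process standards and reagent blanks identically, so the calibration applies. Concentration equals overall dilution factor × (blank-corrected absorbance − intercept) / slope.
5. Check filtered against unfiltered reacted standards for dye binding, a filtered sample without reagent for background, and two dilutions for agreement.
6. Assay each nectar with clarification before and after reaction, because evidence across juices is thin.
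7. Divide price per litre by grams of equivalents per litre. Flag added ascorbate, which also produces colour.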